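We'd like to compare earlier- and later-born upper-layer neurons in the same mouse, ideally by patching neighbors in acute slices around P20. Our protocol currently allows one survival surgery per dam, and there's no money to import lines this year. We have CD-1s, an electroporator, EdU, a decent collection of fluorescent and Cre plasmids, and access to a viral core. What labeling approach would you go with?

I'd do one electroporation at E14.5 with plasmids of different sizes. Small plasmids seem to penetrate farther, reaching older cells already leaving the ventricle, while larger ones favor later-born, superficial neurons.

1. Electroporate about 1 µl of a small Cre-switchable red-to-green reporter (2 µg/µl) plus a larger Cre plasmid (15 to 25 ng/µl), using five 50 ms pulses at about 35 V. Check supercoiling on an uncut gel, and titrate Cre toward equal color counts.
2. Color only approximates birth order, so give the dam EdU at E16, about 25 to 50 mg/kg intraperitoneally, provided your protocol covers injections.
3. At P20, patch neighboring red (earlier) and green (later) cells with 0.2 to 0.3% biocytin, photographing their positions.
4. Fix overnight, run the click reaction, then add streptavidin. EdU should favor green cells. If it doesn't, assign later-born cells by strong EdU labeling instead.

Pilot one litter histologically, since the offset depends on your plasmid pair. Expect broadly overlapping bands, and don't assume bright cells are older. Two or three EdU injections a few hours apart will improve your hit rate. Withdraw the pipette slowly so the nucleus stays behind, and record depth as a covariate.

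If you need sharply separated birthdates, sequential electroporation with two colors is the cleanest option and justifies requesting an amendment. A standard AAV won't separate birthdates by itself.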